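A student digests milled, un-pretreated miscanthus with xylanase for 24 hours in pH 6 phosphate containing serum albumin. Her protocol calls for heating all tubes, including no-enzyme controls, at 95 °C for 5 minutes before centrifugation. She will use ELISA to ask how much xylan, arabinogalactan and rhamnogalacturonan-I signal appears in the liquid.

**1. Which step could mislead her?**

Heating can erase much of the soluble arabinogalactan and rhamnogalacturonan-I signal, in controls too. Precipitation of protein-linked glycans is the likely but unproven cause.

**2. What should she do instead?**

She should ice the tubes for 5 minutes, spin at 4,000 × g for 15 minutes at 4 °C, filter cold (low-binding, 0.2 µm), and keep snap-frozen aliquots at −80 °C.

**3. When may she use heat?**

She may use it for an antibody group once heated and unheated no-enzyme controls agree within replicate variation.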